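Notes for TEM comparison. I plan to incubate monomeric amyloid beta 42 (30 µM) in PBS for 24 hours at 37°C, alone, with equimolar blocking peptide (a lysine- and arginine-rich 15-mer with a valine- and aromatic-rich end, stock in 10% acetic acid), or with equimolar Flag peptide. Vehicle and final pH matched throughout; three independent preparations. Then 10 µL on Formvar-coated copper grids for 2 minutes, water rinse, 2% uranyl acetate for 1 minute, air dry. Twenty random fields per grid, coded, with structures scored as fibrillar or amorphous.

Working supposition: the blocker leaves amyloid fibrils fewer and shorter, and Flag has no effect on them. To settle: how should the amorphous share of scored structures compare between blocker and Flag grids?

Let's start with where the amyloid goes. At 30 µM for 24 hours, amyloid beta 42 should form abundant fibrils, and on our supposition the Flag grids will look the same. The blocker has a hydrophobic end that can bind amyloid and positive charges that offset amyloid's negative charge. Material diverted from fibrils is therefore likely to collect in irregular complexes. Even if some stays too small to score, fewer fibrils raise the amorphous share, provided amorphous objects don't fall in proportion.

Could we be scoring clumps of the added peptide itself? Flag is very soluble and an unlikely source. The blocker's valine and aromatic end could self-associate, particularly in phosphate, but its many charges oppose this at 30 µM, and it supplies only about a third of the peptide mass. To explain the whole difference, it would need to deposit extensively while leaving fibrils untouched, contrary to our supposition. Any smaller contribution would enlarge the difference without reversing it.

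We might also worry about uranyl phosphate precipitate from the PBS. The water rinse removes most phosphate, and the matched buffers give no reason for much more residue on one set of grids.

So we should expect a higher amorphous share on blocker grids, with Flag grids mostly fibrillar and similar to amyloid alone. We should report counts per field alongside the share, since it can rise through fibril loss alone. If we also want to claim that the amorphous objects contain amyloid, a blocker-only grid would help support that.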